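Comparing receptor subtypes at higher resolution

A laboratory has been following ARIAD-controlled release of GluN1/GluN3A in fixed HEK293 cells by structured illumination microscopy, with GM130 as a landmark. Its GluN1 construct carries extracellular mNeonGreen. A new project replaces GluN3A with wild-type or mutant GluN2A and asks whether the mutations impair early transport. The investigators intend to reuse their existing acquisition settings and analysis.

The change of partner subunit is decisive. GluN3A-containing receptors gather in the Golgi, whereas GluN2A-containing receptors typically appear on the plasma membrane within an hour while GM130 colocalization remains unchanged. Sharper optics cannot create an accumulation.

Mutants are therefore compared by anti-mNeonGreen staining of nonpermeabilized cells after 60 minutes of release. Whole-cell staining is divided by intrinsic mNeonGreen fluorescence, both corrected for background, and expressed relative to released wild type.

Because support is limited and inconsistent across laboratories, investigators should first run both assays on wild type, retaining GluN3A as the Golgi-positive reference.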